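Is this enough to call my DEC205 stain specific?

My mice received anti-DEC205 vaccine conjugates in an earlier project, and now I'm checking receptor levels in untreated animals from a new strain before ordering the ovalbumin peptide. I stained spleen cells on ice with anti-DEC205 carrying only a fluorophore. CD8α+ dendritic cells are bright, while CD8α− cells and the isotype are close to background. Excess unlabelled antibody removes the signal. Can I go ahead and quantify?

Yes, you can. A plain isotype becomes inadequate when the antibody carries a minimal epitope or an oligonucleotide, since those cargoes can stick to dendritic cells independently of the receptor. Your staining antibody carries only dye, so those routes are absent and cargo competition would tell you nothing. Your isotype and blocking controls support the usual interpretation. Use a titrated antibody concentration, keep Fc block and instrument settings constant, and report background-subtracted median fluorescence for each subset as relative surface DEC205 expression.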